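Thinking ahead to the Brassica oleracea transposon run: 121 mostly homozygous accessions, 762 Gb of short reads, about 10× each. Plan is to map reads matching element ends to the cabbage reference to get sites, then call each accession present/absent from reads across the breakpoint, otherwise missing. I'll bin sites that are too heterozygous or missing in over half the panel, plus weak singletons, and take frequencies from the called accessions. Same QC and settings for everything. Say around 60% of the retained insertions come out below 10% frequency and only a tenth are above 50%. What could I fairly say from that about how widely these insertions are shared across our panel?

My first question is whether 10× leaves enough reads across each breakpoint. With reads of 100–150 bases and about 20 needed on either side, I get roughly six or seven informative reads per junction. In mostly homozygous material these all support the same allele, and the ideal chance of seeing none is well under 1%. Real coverage is less even, but accessions without evidence are scored missing, so they don't automatically dilute the frequency. Even a site at the cutoff has about 61 called accessions, plenty to distinguish 5% from 50%. Some sites will cross the 10% boundary by chance, without changing the overall shape.

Next I wonder whether presence is harder to call than absence, since a junction read contains repetitive sequence. It may be somewhat, although an insertion offers two junctions and the flank supplies the location. For a true frequency of 50% to appear below 10%, carriers would have to be called about nine times less often than noncarriers. That could happen at awkward loci, but I see no reason to expect it across the set, and such loci would be close to failing the missingness filter.

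I also consider which sites get onto the list. Rare insertions have fewer chances of discovery, and dropping weak singletons removes some real ones along with artefacts. Both tend to understate the rare class. Sites in sequence absent from the cabbage reference, or without mappable flanks, go unsurveyed, which limits the scope of the claim.

I'd be comfortable saying that most retained insertions are narrowly shared: about 60% occur in under a tenth of called accessions, equivalent to roughly twelve or fewer of the 121, while only about a tenth occur in a majority. That is a fair description of the detectable insertions in this panel, though it doesn't by itself distinguish recent transposition, selection and population structure as causes.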